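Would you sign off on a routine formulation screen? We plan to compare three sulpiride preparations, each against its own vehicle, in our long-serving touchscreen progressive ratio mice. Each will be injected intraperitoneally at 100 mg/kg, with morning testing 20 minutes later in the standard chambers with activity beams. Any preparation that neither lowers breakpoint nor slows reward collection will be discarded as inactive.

Your rejection rule treats the survival of a thoroughly learned performance as proof that nothing has happened. Yet behaviour that is cued and deeply familiar can withstand dopamine antagonism strong enough to curb an animal's spontaneous movement. It probably owes that resistance to the training itself.

In veteran mice, working the screen and visiting the magazine are both familiar in this way. At your dose and delay, perfectly good sulpiride can leave both measures unchanged. You could discard all three preparations and spend weeks on a formulation problem that doesn't exist.

I would sign once the rule includes spontaneous activity, which can fall when breakpoint and latency do not. Take the front and rear beam counts separately, divide by the length of each session, and compare them with the matching vehicle. An active preparation may lower both rates by roughly a quarter or more. Keep any that does so, even if the mice work normally. If you also need an effect on breakpoint, pilot a 40-minute delay before increasing the dose, since with that wait even 50 mg/kg can lower it modestly.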